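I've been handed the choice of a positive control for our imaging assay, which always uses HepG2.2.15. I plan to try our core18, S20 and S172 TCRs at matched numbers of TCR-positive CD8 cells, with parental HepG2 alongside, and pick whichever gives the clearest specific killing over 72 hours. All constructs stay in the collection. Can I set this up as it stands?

I'm comparing several specificities on one line, and a cell that displays an epitope poorly can make a good receptor look inactive. It could easily happen here. S172 TCRs can miss HepG2.2.15 while recognizing other targets, perhaps through low envelope and modest avidity, perhaps partly through cell background.

For that to cause a mistake, though, I'd have to extend the result to other cells. My control only ever has to work on HepG2.2.15. A receptor that misses this line is unsuitable for the job whatever it does elsewhere, and nothing is being thrown away. I'll run the plate as planned and choose the most reliable killer that spares parental HepG2.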